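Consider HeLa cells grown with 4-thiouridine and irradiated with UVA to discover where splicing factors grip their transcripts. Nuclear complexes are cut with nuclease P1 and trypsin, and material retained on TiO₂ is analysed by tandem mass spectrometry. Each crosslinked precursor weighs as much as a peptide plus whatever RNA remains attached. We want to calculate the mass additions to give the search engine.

A hasty calculation would stop at one phosphate and could exclude the largest class of crosslinks. To see why, follow the attached nucleotide.

P1 leaves a 5′-monophosphate, and 4-thio-UMP weighs 340.0130 Da. Crosslinking expels H₂S, so the expected addition is 340.0130 − 33.9877 = 306.0253 Da.

Now suppose that digestion leaves a dinucleotide, which later breaks so that the bridging phosphate stays on the crosslinked nucleotide. The addition becomes 306.0253 + 79.9663 = 385.9916 Da. Neither the monophosphate nor an intact dinucleotide fits that precursor. This route is conjectural, but the product can outnumber every other adduct after TiO₂ enrichment.

Enter both values as cleavable adducts on any residue, with at least two missed cleavages.

The sum cannot tell us where the extra HPO₃ sits, since phosphorylating the peptide adds the same mass. Treat a parallel sample with lambda phosphatase: ordinary phosphopeptides should dwindle while nucleotide diphosphates survive. Check individual assignments against their fragments. Finally, count both forms, because a ranking known from yeast need not hold in HeLa cells.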